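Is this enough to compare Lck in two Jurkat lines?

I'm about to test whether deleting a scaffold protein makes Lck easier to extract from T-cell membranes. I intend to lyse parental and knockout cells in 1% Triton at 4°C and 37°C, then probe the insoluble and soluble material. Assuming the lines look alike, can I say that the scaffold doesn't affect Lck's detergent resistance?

Not yet, because those temperatures can't show where Lck dissolves between them. Acylated reporters in Lotmaria passim look identical in wild type and the LpBBS2 mutant at both, yet at 20°C they largely pellet in the former and dissolve in the latter. The mutant's reporters may bind rafts less tightly, or its smaller cells may present less membrane to the detergent. For Jurkats, try 20°C first, dropping it if both lines release Lck and raising it if neither does. Lock that temperature in and compare pellet-to-soluble ratios over biological replicates before making your claim.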